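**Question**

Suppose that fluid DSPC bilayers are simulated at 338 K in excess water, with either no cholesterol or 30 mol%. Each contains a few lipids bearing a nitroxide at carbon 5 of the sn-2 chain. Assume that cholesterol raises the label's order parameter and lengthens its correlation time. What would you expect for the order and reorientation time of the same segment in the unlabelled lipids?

**Model answer**

The question supplies the behaviour of a tagged molecule and asks about an untagged one. It also involves two distinct properties: how widely an axis wanders, and how quickly it explores that range. Agreement in the first doesn't guarantee agreement in the second, and a narrower range shortens relaxation only if slower diffusion doesn't offset it.

Copying the nitroxide's slowdown could therefore exaggerate cholesterol's effect on DSPC. Putting the higher order into a cone model with a fixed diffusion coefficient could err the other way, suggesting that the chains relax faster.

The best guide is a fact about simulated fluid DPPC that cannot be deduced from geometry. There, cholesterol can strongly order carbon 5 yet leave its effective time nearly unchanged, although the nitroxide slows about twofold and the cone predicts a time about 40% shorter. The mechanism is unproven and other laboratories' results are mixed. For DSPC, higher order with little change in time is thus a tentative expectation.

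To test it, define the host axis as the normalised cross product of the segment's two C–H bonds. Calculate its second-rank correlation function, confirm that it levels off, and fit two exponentials above a plateau. At each composition, take order from the plateau's square root and time from the weighted mean of the two decay times.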